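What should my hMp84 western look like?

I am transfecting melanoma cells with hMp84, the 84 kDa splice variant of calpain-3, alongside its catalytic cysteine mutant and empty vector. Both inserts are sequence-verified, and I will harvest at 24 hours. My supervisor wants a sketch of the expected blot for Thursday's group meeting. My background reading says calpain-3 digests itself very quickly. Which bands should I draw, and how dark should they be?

Best answer: A fragment band shows that a protein was cut, but does not tell you which enzyme cut it. Your mutant keeps its cleavage sites, and the cell's proteases can still reach them. The rapid autolysis you read about describes the muscle isoform, so borrowing that picture would greatly exaggerate the difference between your lanes.

Draw substantial, roughly equal 84 kDa bands for both constructs. Give both the same fragments, including a major one near 60 kDa, equally dark or somewhat lighter in the mutant. Expect the clearer difference in the dish, where essentially only the wild type causes detachment and cell loss.

The evidence for this pattern is limited and qualitative, and the role of other proteases is inferred, so check it yourself. Collect attached and floating cells separately, and lyse a parallel sample straight into denaturing buffer to exclude breakdown during extraction. For each lane, calculate fragments / (fragments + full-length). An unchanged value in the mutant points to other proteases, while a partial drop suggests both routes. Test activity separately, ideally by substrate cleavage.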